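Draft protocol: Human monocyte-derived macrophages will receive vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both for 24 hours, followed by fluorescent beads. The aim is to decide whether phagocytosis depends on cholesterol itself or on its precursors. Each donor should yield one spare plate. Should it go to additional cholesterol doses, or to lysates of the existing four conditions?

Comments: This design treats the inhibition as fixed while a second compound is added. Should that compound weaken it, function can recover smoothly with dose even though the compound was never lacking. A finer cholesterol curve could thus make you more confident in wrongly excluding precursors.

Soluble cholesterol can switch SREBP-2 target genes back on despite 25-HC. That happens, without a known explanation, in activated human CD4+ T cells. Macrophages may differ, so use the lysates to find out.

1. Extract RNA from all four conditions when the beads would be added.
2. Measure LDLR, HMGCS1, FDFT1 and DHCR7, normalising to a reference gene and then to each donor's vehicle.
3. If uptake recovers with transcripts still low, report probable bypass.
4. If both recover, keep the precursors under consideration.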